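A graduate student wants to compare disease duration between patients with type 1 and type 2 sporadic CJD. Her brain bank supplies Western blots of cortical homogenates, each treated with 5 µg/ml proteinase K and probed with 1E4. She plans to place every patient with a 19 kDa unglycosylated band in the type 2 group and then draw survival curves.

**Can these blots define her groups?**

No. With 1E4 at this dose, type 1 and protease-sensitive abnormal PrP can both appear at 19 kDa. Underdigestion can make the apparent fragment smaller.

**How could her curves suffer?**

Type 1 patients could enter the type 2 group, blurring a real difference.

**What should she do first?**

She should redigest across 0–100 µg/ml and classify by the band persisting above 25 µg/ml, confirmed with 3F4. A dose counts only when type 1, type 2 and non-CJD controls read 21 kDa, 19 kDa and blank.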